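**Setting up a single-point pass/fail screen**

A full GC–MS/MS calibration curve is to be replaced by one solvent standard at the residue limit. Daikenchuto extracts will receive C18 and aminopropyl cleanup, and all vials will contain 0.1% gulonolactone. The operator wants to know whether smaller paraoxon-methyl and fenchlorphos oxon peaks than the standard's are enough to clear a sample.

An over-limit sample can pass this screen, because both oxons read roughly 50% low against solvent under these conditions. Fortify cleaned blank extract and solvent at the limit, including protectant. Let them stand as usual, then inject alternately in triplicate. If the blank-corrected extract response falls below 70% of solvent, try matrix-matched standards or standard addition, held as long as the samples. Since neither is an established fix, require independent pre-extraction spikes covering the screening range to recover 70–120%, with relative standard deviation within 20%. Then screen against the verified calibration.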